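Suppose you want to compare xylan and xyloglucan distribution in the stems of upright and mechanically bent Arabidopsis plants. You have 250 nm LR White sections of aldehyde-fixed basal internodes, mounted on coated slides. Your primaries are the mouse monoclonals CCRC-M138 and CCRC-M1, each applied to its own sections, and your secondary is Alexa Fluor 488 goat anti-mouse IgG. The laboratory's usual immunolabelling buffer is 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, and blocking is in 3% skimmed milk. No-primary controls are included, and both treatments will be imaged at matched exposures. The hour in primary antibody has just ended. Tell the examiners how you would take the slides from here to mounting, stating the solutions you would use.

At this point each section sits under a drop containing far more free antibody than bound antibody. The resin is only 250 nm thick, and labelling is largely confined to its surface, so I am mainly clearing a film of liquid. An antibody diffuses across a tenth of a millimetre in a couple of minutes. If each change leaves a twentieth of the liquid behind, three changes dilute the free primary about eight thousandfold.

Against that runs the loss of bound antibody. Antibodies to carbohydrates can have modest affinity, but walls present closely repeated epitopes, allowing both arms to hold and rebind. I would expect fifteen minutes of washing to cost little, whereas hours would bring no useful gain.

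The 500 mM salt is roughly three times physiological strength, which could weaken binding that depends on charge. However, these antibodies recognise essentially neutral sugar structures, and the salt helps suppress nonspecific sticking, so I see no reason to lower it. It does amount to about 29 milligrams per millilitre, enough to leave crystals on drying, which justifies a final water rinse. Seconds in water should be too brief to lose much label.

Bending could alter lignification and hence autofluorescence, but the no-primary controls at matched exposures should reveal that without any extra treatment.

I would therefore wash three times for five minutes in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, then apply the Alexa Fluor 488 secondary at 1:100 in that buffer for ninety minutes in a dark, humid chamber at room temperature. Three more five-minute buffer washes and a brief distilled water rinse would follow, before draining and mounting in Citifluor AF1 antifade. My two precautions are to keep sections wet between steps and to process upright, bent and control slides together with identical timings. I am confident that this ordinary procedure suits the comparison, although the secondary dilution is a conventional starting value.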